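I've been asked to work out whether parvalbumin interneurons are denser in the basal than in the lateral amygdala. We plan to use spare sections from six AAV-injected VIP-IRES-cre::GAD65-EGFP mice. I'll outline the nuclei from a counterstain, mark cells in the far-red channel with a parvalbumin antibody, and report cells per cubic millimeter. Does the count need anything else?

The genotype makes me pause, because in basolateral amygdala slices from these injected mice roughly a third of green cells carry the principal neuron marker CaMKII. That matters whenever someone chooses a cell because it is green and then calls it an interneuron. It would also matter if I used the green total as a denominator.

Does EGFP enter my measurement anywhere? The antibody decides which cells I count, the counterstain sets the borders, and the denominator is tissue volume. I could leave the green channel switched off and get the same answer. There is no reason to add a CaMKII stain, and taking a third off my counts would simply make them wrong.

So this is an ordinary antibody count. I'll sample sections at regular intervals from a random start, keep the imaging settings fixed, and apply the same stereological counting rules in both nuclei. Then I'll calculate the two densities for each mouse and compare them as pairs, with no correction for the reporter.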